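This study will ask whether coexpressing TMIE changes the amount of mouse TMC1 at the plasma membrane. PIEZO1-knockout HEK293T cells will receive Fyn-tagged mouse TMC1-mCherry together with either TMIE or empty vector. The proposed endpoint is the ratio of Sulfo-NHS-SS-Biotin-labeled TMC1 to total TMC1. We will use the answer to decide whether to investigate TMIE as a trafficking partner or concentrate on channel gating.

Use quantified confocal imaging as the primary endpoint, and confirm it by plasma membrane isolation. In these cells, Fyn-tagged mouse TMC1 takes up little biotin even when it is at the surface, so two similarly faint bands could conceal a TMIE effect.

Include TMC1 lacking Fyn, without TMIE, as the retained control, and cotransfect EGFP-CAAX for imaging. Using one thresholding rule, calculate the Manders fraction of marker signal overlapping mCherry. Expect an average near one half with Fyn and 1% or less without it. These values describe overlap and do not give the proportion of TMC1 at the surface. Compare TMIE with empty vector across independent transfections.

Blot equal amounts of isolated plasma membrane beside total lysates. The retained control also yields a band, so report relative changes. Any claim about actual insertion will additionally require extracellular epitope staining on intact cells.

Retain the biotin endpoint only if it clearly resolves tagged TMC1 from the control. Pursue a trafficking role if TMIE shifts imaging and fractionation in the same direction.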